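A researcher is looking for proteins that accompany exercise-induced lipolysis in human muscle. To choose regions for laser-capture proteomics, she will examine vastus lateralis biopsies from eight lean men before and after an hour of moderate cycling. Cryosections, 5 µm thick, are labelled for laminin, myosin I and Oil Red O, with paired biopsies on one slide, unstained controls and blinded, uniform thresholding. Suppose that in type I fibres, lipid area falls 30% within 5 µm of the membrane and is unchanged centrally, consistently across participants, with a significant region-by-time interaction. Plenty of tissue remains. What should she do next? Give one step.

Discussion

The decision is whether this map is reliable enough to determine where the laser cuts. Staining variation and observer bias are unlikely explanations, because paired biopsies share a slide and thresholding is blinded and uniform. Myosin I labelling removes fibre-type mixing, and the interaction shows that the regions really differ in measured response.

Could fibre swelling dilute the signal? Exercise draws water into muscle, but general swelling should also reduce the central area fraction, and a 30% fall would require substantial expansion confined to the rim. That seems unlikely.

The harder question is whether stained area reports lipid loss equally well in both regions. Droplets are mostly a micrometre or less across, so a 5 µm section superimposes them and optical blur inflates their outlines. Small droplets between myofibrils may shrink with little measurable change, or lie below threshold throughout, while bright peripheral clusters register more readily. Thin sections also expose droplets to loss and displacement during thawing, and Oil Red O solvents can extract or fuse them. These effects depend on droplet size and surroundings, which differ between regions. They would recur in every participant, so neither consistency nor unstained controls would reveal them.

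That risk matters because the centre holds most of the fibre's volume and could supply much of the lipid consumed. Treating it as an inactive reference could subtract away the very proteins she wants. The peripheral fall may well be real, but I am much less confident that the centre is unchanged, and checking costs little beside proteomics.

Her next step should be to remeasure regional lipid loss in the same paired biopsies by three-dimensional confocal imaging, using thick sections fixed immediately without air drying and labelled with BODIPY, laminin and myosin I. Droplet number and volume, measured away from the cut surfaces, should then decide which regions she captures.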